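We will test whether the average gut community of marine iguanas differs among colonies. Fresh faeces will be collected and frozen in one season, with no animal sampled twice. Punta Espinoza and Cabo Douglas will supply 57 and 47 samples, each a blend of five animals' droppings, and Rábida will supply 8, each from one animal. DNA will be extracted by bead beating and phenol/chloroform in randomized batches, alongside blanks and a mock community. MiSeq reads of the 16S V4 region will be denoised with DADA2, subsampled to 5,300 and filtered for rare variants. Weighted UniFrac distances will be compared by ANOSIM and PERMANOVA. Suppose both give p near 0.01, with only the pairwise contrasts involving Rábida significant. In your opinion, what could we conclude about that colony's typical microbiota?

You could not conclude from these tests that Rábida's typical microbiota differs. It may, but this design could give the same pattern even if all three colonies had identical average communities.

The difficulty is that the samples are different kinds of unit. Blending five animals averages out much of their individual variation, cutting the variance roughly fivefold if they contribute equally. The two large colonies will therefore form tight clusters, while Rábida's single-animal samples will scatter widely.

ANOSIM and PERMANOVA assume that samples are exchangeable under the null hypothesis, and both respond to unequal spread. They are especially prone to false positives when the smallest group is the most variable, as expected here with 8 samples against 57 and 47. The mean of eight individuals will stray further by chance than permutations dominated by blends predict. A p value near 0.01, confined to Rábida contrasts, is thus quite compatible with pooling alone. Randomized extraction, blanks and equal read depth do not correct this.

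Inspect the ordination and compare dispersions with PERMDISP, then use a location test that allows unequal variances, such as a distance-based Welch test. Eight animals will give limited power, so a null result would not establish similarity. The best remedy, since collection is still ahead, is to use the same unit everywhere, preferably individual droppings, and to sample more Rábida animals if possible.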